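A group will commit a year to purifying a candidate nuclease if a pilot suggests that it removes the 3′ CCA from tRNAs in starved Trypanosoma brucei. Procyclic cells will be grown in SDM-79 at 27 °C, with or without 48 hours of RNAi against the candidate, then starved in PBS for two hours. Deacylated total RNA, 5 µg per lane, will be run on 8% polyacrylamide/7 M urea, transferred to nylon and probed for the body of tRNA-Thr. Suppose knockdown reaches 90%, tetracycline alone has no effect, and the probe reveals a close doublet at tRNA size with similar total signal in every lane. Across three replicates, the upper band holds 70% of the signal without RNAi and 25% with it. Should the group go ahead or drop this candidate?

If your candidate removes CCA, knocking it down should preserve full-length tRNA. Taking the upper band as full length, you see the opposite, with intact tRNA falling from 70% to 25%. That seems to say drop it, so let's see what the reading depends on.

Poor knockdown would explain no change, but hardly a large, reproducible shift. Tetracycline is controlled for, deacylation should remove charging as the source of the doublet, and the similar totals argue against uneven loading or substantial selective loss. Depleting the candidate really does seem to alter this tRNA, although 48 hours leaves room for indirect effects.

What you haven't established is which band has CCA. A body probe sees both forms, and every lane is starved, so none provides an intact reference. Shorter RNA usually runs faster, but the difference here is at most three nucleotides, and tRNA can retain structure in 7 M urea, particularly if the gel runs cool. Conformation or modification could therefore create the doublet or even reverse the expected order. I can't infer that this has happened. But if the upper band were the trimmed form, your numbers would mean that knockdown cuts trimming from 70% to 25%, just as you hoped. The same blot thus supports opposite decisions depending on an untested assignment, and testing it takes days.

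I wouldn't commit the year on this result, and I wouldn't discard the candidate yet. The conventional band order is the likelier one, but I am confident that it is too thin a basis for either step. Run unstarved RNA beside your existing samples, and measure their 3′ ends directly with a CCA-specific ligation assay. Go ahead only if starvation removes CCA and knockdown protects it, and otherwise drop the candidate.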